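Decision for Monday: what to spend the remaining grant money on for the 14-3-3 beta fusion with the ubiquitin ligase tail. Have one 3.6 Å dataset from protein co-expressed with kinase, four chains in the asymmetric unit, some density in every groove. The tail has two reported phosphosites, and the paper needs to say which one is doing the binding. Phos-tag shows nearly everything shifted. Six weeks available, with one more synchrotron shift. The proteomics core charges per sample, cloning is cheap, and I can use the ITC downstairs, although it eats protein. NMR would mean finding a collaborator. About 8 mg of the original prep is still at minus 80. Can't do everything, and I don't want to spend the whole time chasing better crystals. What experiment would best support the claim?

I'd spend it on phosphosite mutants of the fusion, read out by groove occupancy. At 3.6 Å the density is unlikely to distinguish the sites, and Phos-tag doesn't tell you which phosphate binds.

1. In weeks one to three, make both single alanine mutants and the double, and co-express them with kinase. Order a fluorescent 14-3-3 binding phosphopeptide and both singly phosphorylated tail peptides on Monday. If your kinase is PKA and the linker has a serine or threonine with arginines two or three residues to either side, make that alanine mutant too, since such a site may fill the groove, possibly backwards.
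2. Titrate each protein into about 50 nM probe and measure fluorescence polarisation, including your frozen prep and a kinase-free control. Losing the binding site should free the groove. If only the double mutant frees it, either site can bind. If even that stays blocked, suspect a phosphorylated linker or third site.
3. Pay for intact masses of the wild type and three tail mutants, plus one wild-type phosphosite map covering the linker too, to check that both sites are actually modified.
4. Confirm by ITC with the two peptides, starting at 30 to 50 µM unfused 14-3-3 beta and tenfold more peptide. Your frozen fusion is unsuitable because its grooves are occupied.

Without a polarisation reader, titrate unlabelled probe into the mutants by ITC, at roughly 0.5 mg per run in a small cell. Skip NMR, and use the shift only if the informative single mutant crystallises in your existing condition.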